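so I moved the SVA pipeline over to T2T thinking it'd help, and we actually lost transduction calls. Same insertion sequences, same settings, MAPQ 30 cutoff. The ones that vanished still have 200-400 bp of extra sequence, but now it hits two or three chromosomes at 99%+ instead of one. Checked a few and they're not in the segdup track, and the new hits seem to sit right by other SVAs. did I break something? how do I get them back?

You probably didn't break anything. Most likely, T2T contains additional SVAs carrying the same transduction, so the source and its descendants now compete and MAPQ collapses. Such short copies fall below the segdup track's 1 kb minimum. Less likely, the extra sequence is an unmasked piece of SVA or another repeat.

1. Run RepeatMasker on the lost segments. If they are mostly SVA, fix your trimming. Keep other repeats unmasked, since real transductions often contain them, and leave the source unresolved only if no clear origin emerges.
2. Remap the segments keeping secondary hits (try minimap2 -c -N 50 -p 0.8, or BLAT). Replace the MAPQ cutoff with roughly 95% identity over 90% of the segment.
3. Inspect the target-site duplications at each hit and exclude descendants as the origin. In a descendant, the segment lies inside the SVA's duplications, and a 3′ transduction ends in its own poly(A) tail. At the original source, it continues into ordinary flank. A 3′ segment should begin with the source's own downstream duplication, which helps confirm the assignment.
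4. If the boundaries are unclear, check the orthologous chimp locus. The original site usually has the segment even without the SVA.

Start with the old GRCh38 hit, but don't assume it was the source, since descendants can spawn copies too. Where candidates remain tied, keep the call and report a transduction family. Recording detection and source assignment separately will stop these calls from vanishing again.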